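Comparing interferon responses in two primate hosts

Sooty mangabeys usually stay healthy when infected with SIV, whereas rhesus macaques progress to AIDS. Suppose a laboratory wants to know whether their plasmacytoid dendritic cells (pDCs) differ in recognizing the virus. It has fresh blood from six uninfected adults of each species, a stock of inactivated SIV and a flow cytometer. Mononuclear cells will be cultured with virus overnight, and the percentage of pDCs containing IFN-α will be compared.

Intracellular staining detects only the cytokine that a cell retains, so the result depends on when secretion is blocked. Both species transcribe IFN-α strongly within 2 hours. Mangabey expression then declines, while macaque expression persists. Waiting 8 hours for the response to develop can therefore make a brief response appear absent.

Isolate the cells immediately and preincubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes. Add virus at 3 µg/mL, alongside unstimulated, microvesicle and 10 µM CL097 controls. **Two hours after stimulation, add brefeldin A at 10 µg/mL in both species.** Harvest at 18 hours and stain. Expect roughly two thirds of macaque pDCs and two fifths of mangabey pDCs to respond to virus, with wide individual variation.

Match handling times, because a few hours' wait may sharply weaken mangabey responses. Direct evidence on processing delays and the best block time is thin. Before declaring a deficiency, compare blocks at 2, 4 and 8 hours on one draw, and follow IFN-α mRNA in unblocked cultures.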